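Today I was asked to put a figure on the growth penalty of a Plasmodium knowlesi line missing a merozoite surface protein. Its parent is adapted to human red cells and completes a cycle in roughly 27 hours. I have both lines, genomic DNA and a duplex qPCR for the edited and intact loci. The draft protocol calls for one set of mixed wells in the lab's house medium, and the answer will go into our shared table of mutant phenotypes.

One set of wells would tie the whole answer to one supplement. In P. falciparum, an invasion mutant can be barely handicapped in AlbuMAX and badly handicapped in human serum. The evidence is sparse even in that species, and I don't know whether it extends to this one. Still, a merozoite protein is a close enough case that I should measure the penalty in both at once.

I'll divide one bottle of our RPMI base and add 0.5% AlbuMAX II to one share and 10% non-immune, compatible human serum to another. Combining some of each 50:50 gives me a middle condition. All wells will get the same Duffy-positive donor cells and the same treatment, with no switching of supplement lots.

Mutant and parent first need two cycles apart in each medium, to let the effects of the change subside. That also lets me confirm that the parent grows properly in all three.

Next I'll mix synchronized rings in equal numbers in replicate wells. I'll try the falciparum conditions of 5 mL, 5% hematocrit and 1% parasitemia, feeding daily and returning to 1% regularly, while watching for overgrowth. Sampling has to follow this parasite's shorter clock, so I'll collect at mixing and about every 27 hours for eight cycles.

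Standards mixed from the two genomic DNAs will calibrate the mutant fraction p and show which readings are too extreme to use. For each well, I'll plot ln[p/(1−p)] against elapsed hours divided by cycle length, which I should check in each medium. The penalty is the fitted slope with its sign reversed. Then I'll test for a cycle-by-medium interaction, in either direction, and see whether the middle condition falls in between.

Before filling in the table, I'll repeat with another serum pool and blood donor, adding a complemented line in both media. The entry will list a penalty for each medium and note that fitness in a host remains untested.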